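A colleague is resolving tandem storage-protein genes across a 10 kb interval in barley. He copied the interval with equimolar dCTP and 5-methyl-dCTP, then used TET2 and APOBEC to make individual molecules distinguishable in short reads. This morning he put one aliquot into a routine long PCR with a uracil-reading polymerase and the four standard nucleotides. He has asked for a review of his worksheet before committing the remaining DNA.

The worksheet needs one change: 5-methyl-dCTP belongs in the amplification as well as the initial copying. Without it, enzymatically converted DNA of this size may barely amplify, and lowering the extension temperature is not a dependable fix.

He should prepare a matching tube with 100 µM 5-methyl-dCTP and 100 µM dCTP, holding the other nucleotides at 200 µM each, after confirming that his enzyme incorporates it. The identifying patterns will be preserved. Support for this remedy is limited, so he should compare the tubes' full-length bands before using the rest.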